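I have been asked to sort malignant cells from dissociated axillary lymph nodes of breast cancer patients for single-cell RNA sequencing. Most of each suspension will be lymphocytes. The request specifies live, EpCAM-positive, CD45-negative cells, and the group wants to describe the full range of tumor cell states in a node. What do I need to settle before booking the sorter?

Above all, I should take CD45 out of the exclusion gate. In blood from breast cancer patients, some tumor cells stain for it. I don't know whether that holds in nodes, but sequencing cannot show me cells I sent to waste.

I'll omit CD45 depletion, block Fc receptors, and put CD3, CD14, CD16, CD19, CD20 and CD56 on one fluorophore. Live, EpCAM-positive singlets without that lineage signal will go into my main plates, with CD45 intensity logged for each well.

That could still miss some, since circulating tumor cells in some metastatic breast cancers carry CD3 and occasionally CD14. Lineage-positive, EpCAM-positive events therefore get their own plates. In a node, many could be tumor cells with lymphocytes attached, so I'll image an aliquot of each fraction. I'd also like single-cell DNA copy-number profiles against the patient's leukocytes, with plenty of spares because roughly three in four can fail quality control.

I'll book a pilot sort that keeps both fractions and assign malignant identity after those checks.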